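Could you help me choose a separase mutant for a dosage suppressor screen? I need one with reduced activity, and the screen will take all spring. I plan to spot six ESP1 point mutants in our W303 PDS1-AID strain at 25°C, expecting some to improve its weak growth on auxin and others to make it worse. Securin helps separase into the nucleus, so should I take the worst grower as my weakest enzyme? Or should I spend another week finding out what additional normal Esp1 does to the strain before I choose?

Spend the week, because the worst grower could commit your screen to an overactive enzyme. In W303 at 25°C, securin-depleted cells suffer from too much separase activity. Extra ESP1 or phosphomimetic ESP1-3D makes them sicker, while non-phosphorylatable esp1-3A partly rescues them, even though both alleles harm pds1Δ cells.

Transform your degron strain with centromeric wild-type ESP1 and, separately, empty vector. Grow both under selection and spot ten-fold dilutions with and without 500 µM indole-3-acetic acid at 25°C.

If extra ESP1 hurts only on auxin, mutants that outgrow the wild-type ESP1 control are probably less active, and those that fall behind it are probably more active. If it rescues, the cells appear short of separase and that rule does not apply. If it does nothing, these plates cannot choose your mutant.

Altered localization or binding can mimic an activity change, so treat the result as a shortlist. Once you see the auxin-specific harm, draw your screening candidate from the mutants that grow better than the wild-type control.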